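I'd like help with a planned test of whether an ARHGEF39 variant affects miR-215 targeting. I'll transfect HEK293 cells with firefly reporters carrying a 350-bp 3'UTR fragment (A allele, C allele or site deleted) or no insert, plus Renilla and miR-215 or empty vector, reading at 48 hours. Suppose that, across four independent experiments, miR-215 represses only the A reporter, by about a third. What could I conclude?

Reporter assays of this kind rely on the host having working Argonaute machinery, processing the expressed microRNA and leaving the site available for further repression. HEK293 cells suit this well, and repression of your A reporter would show that those conditions were met.

Could the allele difference be peculiar to these cells? That would require something like a HEK293-specific RNA-binding protein that distinguishes the alleles. It is possible, but altered base pairing is much more likely for a variant within the site, and pairing works the same way in neurons. Cell type matters more for the size of the effect, through microRNA abundance and UTR usage.

A general effect of miR-215 on luciferase or Renilla is also unconvincing, because it would shift the no-insert and deletion reporters too.

Provided the fold repression differs between A and C when compared directly, you could conclude that miR-215 represses the A-allele fragment through this site, and that C weakens or abolishes that response in this assay. A third is a typical effect for one functional site. Whether endogenous ARHGEF39 is regulated this way in neural cells, at natural miR-215 levels, would be a separate question.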